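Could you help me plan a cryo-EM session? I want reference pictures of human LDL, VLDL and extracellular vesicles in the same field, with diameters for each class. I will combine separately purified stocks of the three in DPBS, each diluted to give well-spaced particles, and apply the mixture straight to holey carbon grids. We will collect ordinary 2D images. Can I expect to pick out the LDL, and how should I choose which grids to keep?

Yes, you can expect to see the LDL, and you can choose grids in the normal way.

LDL becomes hard to make out when human plasma is washed on a 100 kDa filter. The limited images available of that material show a heavily granular field in which VLDL remains recognisable. You are combining purified stocks in buffer, so you have no bulk plasma protein, no crowd of small lipoproteins and no filtration step. LDL is detectable on grids made from mixtures of purified lipoproteins and vesicles, which is exactly what you have.

Here is the plan.

1. Combine the stocks in DPBS at your intended dilutions. Mix by gentle pipetting and keep the tube cold.
2. Glow-discharge the grids so that the sample spreads evenly.
3. Apply about 3 µL, blot in a humid chamber and plunge into liquid ethane. Make a few grids with different blot times to get a range of ice thicknesses.
4. Screen at low magnification. Keep grids with intact film and vitreous ice, and reject those that are crystalline, dried out, heavily contaminated or too thick for good contrast.
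5. Collect low-dose images across several squares, at a calibrated magnification that resolves a 20 nm particle comfortably while fitting whole vesicles in the frame.
6. Assign the particles by appearance and size. Vesicles have a bilayer around a lumen. Lipoproteins are filled particles without that bilayer, with LDL around 20 to 25 nm across and VLDL generally larger.
7. Measure the long and short axes of each complete outline, convert pixels to nanometres, and report a distribution for each class.

Freeze the mixture as you proposed, and take your reference pictures from the best-preserved fields that contain all three classes.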